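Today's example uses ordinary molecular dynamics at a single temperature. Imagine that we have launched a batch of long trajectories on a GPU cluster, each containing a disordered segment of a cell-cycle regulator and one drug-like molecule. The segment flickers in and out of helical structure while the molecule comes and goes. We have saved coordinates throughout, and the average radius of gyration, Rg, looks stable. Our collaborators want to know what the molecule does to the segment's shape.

Your first instinct may be to treat the moments between encounters as the free protein. But the molecule may catch compact shapes and leave extended ones behind, and a chain that has just been released may not have relaxed. At full equilibrium in a large box, noninteracting frames should match the free protein. In a finite run that looks converged, they can be about an ångström too large, which may be your entire signal. The evidence is narrow and comes from replica exchange, but ordinary dynamics has the same sampling concern, so we test for it.

First, and most important, launch a second batch without the molecule. Match the force field, box, temperature and approximate length. This is our apo reference, and without it the molecule's effect remains undetermined.

Second, label a frame bound whenever any heavy atoms of the two partners come within about 6 Å.

Third, calculate ΔRg = Rg(bound) − Rg(apo). Obtain each error by blocking, square the errors, add them and take the square root. A difference within that error means no detectable change in mean size. For the overall effect at this concentration, compare all frames with apo.

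Fourth, compare unbound frames with apo and report the mismatch. If it is about as large as the bound–unbound gap, that gap is no evidence of compaction. Independent repeats will show whether it persists.

Fifth, bring in helicity, because populations can move while the mean stands still. For each six-residue window, divide its RMSD from an ideal helix by 0.8 Å to get x. Then Sα = Σ(1 − x⁸)/(1 − x¹²). Plot F = −RT ln P(Rg, Sα) for apo and bound.

Sixth, define a compact helical state, with the Sα boundary just above the main apo minimum and the Rg boundary around the compact basin. Compare its populations, then move both boundaries to test the answer. Tell your collaborators that any shift is a force-field prediction awaiting experiment.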